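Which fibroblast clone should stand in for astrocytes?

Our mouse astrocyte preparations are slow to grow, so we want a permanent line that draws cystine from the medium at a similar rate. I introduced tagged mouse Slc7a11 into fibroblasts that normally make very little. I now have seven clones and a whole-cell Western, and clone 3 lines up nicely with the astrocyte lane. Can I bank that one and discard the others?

Best answer: Most people would pick the matching band, but clone 3 will probably import too little. Added SLC7A11 tends to deliver less uptake per unit of protein than native SLC7A11, even at moderate expression. It probably competes with other transporters for SLC3A2, its escort to the surface, and your Western also counts stranded protein.

Measure radiolabelled cystine uptake in unstressed clones and astrocytes together, within the linear range. Subtract background, divide by cell number and bank whichever matches, expecting a heavier band. Evidence comes from a few tagged lines, so let your mouse measurements decide.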